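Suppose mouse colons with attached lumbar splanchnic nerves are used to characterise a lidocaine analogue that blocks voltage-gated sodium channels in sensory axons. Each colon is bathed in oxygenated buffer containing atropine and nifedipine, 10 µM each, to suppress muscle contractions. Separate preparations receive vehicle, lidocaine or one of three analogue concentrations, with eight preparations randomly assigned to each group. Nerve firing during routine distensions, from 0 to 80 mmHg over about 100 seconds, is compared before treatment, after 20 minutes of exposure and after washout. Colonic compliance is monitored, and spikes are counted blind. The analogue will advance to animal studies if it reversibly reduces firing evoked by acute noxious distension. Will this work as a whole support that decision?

Nifedipine and atropine deserve a look first, because a background used simply to quiet muscle is here sharing the bath with a channel blocker. Nifedipine acts mainly on L-type calcium channels, and atropine has local anaesthetic effects chiefly at concentrations well above 10 µM. Splanchnic endings sense stretch directly and conduct through sodium channels, so firing should persist. Any slight extra block is present at baseline and in every group, and lidocaine will show whether inhibition remains detectable. Quieting the muscle also makes it less likely that the analogue could reduce firing merely by relaxing the wall, which the compliance measurements would reveal.

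The stimulus could matter, since lidocaine-like drugs block more strongly when axons fire repeatedly. A ramp of about 0.8 mmHg per second gives some 50 seconds of activity before pressure passes 40 mmHg, into the noxious range, so block may accumulate and exceed that seen with a sudden stimulus. Yet that is real inhibition of distension-evoked firing, and we need no estimate of resting channel affinity. A slow ramp might also miss brief onset bursts, but reaching 80 mmHg recruits the high-threshold fibres we care about.

Repeated distension can itself weaken responses, and isolated tissue deteriorates. Either would also appear in the vehicle group, and neither would be expected to reverse specifically on washout. Using separate preparations prevents carryover between concentrations, while randomisation, blind counting and eight colons per group, each with its own baseline, give us a fair chance of seeing a substantial effect.

Finally, the drug has to reach the axons and leave again. Small molecules diffuse a few hundred micrometres in minutes, so twenty minutes is reasonable for a thin mouse colon and its exposed nerve. Recovery is measured directly, with lidocaine as a benchmark.

Taken together, the work is very likely to support the decision, because its stimulus and readout match the stated criterion. We should proceed as designed and advance the analogue if firing falls relative to vehicle and recovers after washout.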